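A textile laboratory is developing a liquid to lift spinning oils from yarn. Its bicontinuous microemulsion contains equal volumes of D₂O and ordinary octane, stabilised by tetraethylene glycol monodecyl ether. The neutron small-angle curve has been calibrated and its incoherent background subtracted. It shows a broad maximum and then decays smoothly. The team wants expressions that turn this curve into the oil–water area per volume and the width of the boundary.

Fit the tail directly with I = Kq⁻⁴exp(−q²t²), the ordinary diffuse-interface Porod law. It follows from treating the sample as two media separated by one blurred step.

A sharp boundary with scattering contrast Δρ gives I = 2πΔρ²(S/V)q⁻⁴, so K = 2πΔρ²(S/V). Blurring the step with a Gaussian of standard deviation t multiplies the amplitude by exp(−q²t²/2), and therefore the intensity by exp(−q²t²).

The integrated scattering of two media is Q = ∫q²I dq = 2π²Δρ²φ(1−φ), where φ is the oil fraction of the oil-plus-water volume. Dividing K by Q cancels the contrast and leaves S/V = πφ(1−φ)K/Q. With equal volumes, this becomes πK/(4Q).

The single-step assumption becomes doubtful with bulky hydrogenous sugar headgroups, which probably form a third scattering level and make t too small and S/V too large. This surfactant is an ethoxylate and carries no sugar, so that concern does not apply.

Fit K and t over the usual flat region of q⁴exp(q²t²)I, integrate Q, and report S/V and t in the normal way.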